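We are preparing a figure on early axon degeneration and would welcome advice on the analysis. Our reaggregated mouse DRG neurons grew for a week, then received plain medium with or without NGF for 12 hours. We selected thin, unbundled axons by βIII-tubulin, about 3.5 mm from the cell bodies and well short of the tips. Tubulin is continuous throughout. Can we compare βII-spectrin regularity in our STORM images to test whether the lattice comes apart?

Yes, a standard periodicity comparison suits this experiment. That score becomes incomplete when a treatment also removes spectrin from parts of the axon. Jasplakinolide at 10 µM can do this, as can proteolysis and fragmentation later in degeneration, and coverage must then be measured in its own right. Your cultures received plain medium and were still unbroken at 12 hours. At that stage, withdrawal disturbs the arrangement of spectrin without reducing how much of the axon it covers.

Build a lengthwise profile for every axon using 10 nm bins. Split the profile into neighboring 1,900 nm windows, compute their autocorrelations, and take the mean curve. Subtract the minimum around 95 nm from the maximum around 190 nm to obtain one amplitude per axon. Then compare fed and deprived groups across your independent cultures.

Keep your present sampling position, which avoids the proximal region where even healthy axons may look weakly patterned. You can interpret a fall in amplitude as the lattice disassembling in place.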